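**Low adipocyte yield**

A separation sends material wherever its properties dictate, which may be the fraction a protocol calls waste. What remains then understates what was there.

Bacterial surfactants extracted at an unsuitable pH can vanish almost entirely from the water while only part appears in the solvent. The rest is probably caught in a protein-rich film between the two, and production is underestimated.

Likewise, fluorinated pollutants captured from milk on amine-coated magnetic particles come off in acetone, probably because their attachment is partly hydrophobic. Using acetone as a degreasing rinse can therefore send them down the waste line before the intended collection begins.

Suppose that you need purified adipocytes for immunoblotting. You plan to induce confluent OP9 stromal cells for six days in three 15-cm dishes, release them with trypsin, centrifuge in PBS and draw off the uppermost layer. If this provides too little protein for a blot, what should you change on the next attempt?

The uppermost layer is your intended extract, and the pellet is your counterpart to the film or the rinse. Ignoring it makes a collection failure resemble weak differentiation, and adding dishes would repeat the loss.

Where the cells go has to be observed, since cultured adipocytes pellet or float for unknown reasons. Human marrow, C3H10T1/2 and mouse ear cultures can yield floating cells. For day-six OP9, expect a pellet containing every stage, about 7–40 µm, with many cells above 35 µm.

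1. Reserve a well-mixed aliquot, then spin the rest gently.
2. Keep all fractions, and inspect them for nucleated, lipid-rich cells.
3. Compare counts and diameters with the aliquot, especially above 30 µm.
4. If a floating cell layer forms, harvest and wash it.
5. For pelleted adipocytes or defined sizes, use a calibrated micropillar array. Gaps of 42 µm with a one-fifteenth row shift give a cutoff near 19 µm.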